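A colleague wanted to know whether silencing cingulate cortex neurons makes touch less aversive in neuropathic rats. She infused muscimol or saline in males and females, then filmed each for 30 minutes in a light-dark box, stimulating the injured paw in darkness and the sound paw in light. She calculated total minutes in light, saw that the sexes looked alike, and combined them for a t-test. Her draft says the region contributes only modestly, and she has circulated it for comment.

Rats in this box start with their own preference for darkness and give some of it up as they learn where the painful touch occurs. Total minutes blend those two things. An animal that starts low and climbs can match one that never changes, so similar totals do not justify combining the sexes.

If one sex never learned, muscimol had nothing to suppress in half the animals, and a substantial effect would look modest. Female mice can fail under settings that work for males. Support for this is limited, and she must check her own rats.

I recommend this reanalysis.

1. Rescore the videos as percent time in light per five-minute block, without accumulating, and draw individual curves by sex and infusion.
2. Take block six minus block one as each rat's shift.
3. Run a repeated-measures mixed model with infusion, sex, block and all interactions. A sex-by-block interaction argues against combining, but its absence in small groups offers little reassurance.
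4. Above all, verify that saline males and saline females each prefer darkness overall and progressively leave it. Give the mean shift, confidence interval and count of rising animals.
5. Present any sex that fails as inconclusive, with its curves. Combine only if both pass and act similarly.
6. Within a passing sex, estimate the muscimol-saline difference in shift and its interval. A significant rise under saline alone does not demonstrate a difference.
7. Review crossings for sedation, bearing in mind that they can follow light occupancy. Use withdrawal thresholds to assess hypersensitivity and sensory relief.

Should a sex fail, she could pilot firmer or more frequent stimulation, or prior training confined to each chamber, with sham and unstimulated controls. These changes need validation after nerve injury, and the pilot's variability should set group sizes. Failure would not mean that those animals feel less pain.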